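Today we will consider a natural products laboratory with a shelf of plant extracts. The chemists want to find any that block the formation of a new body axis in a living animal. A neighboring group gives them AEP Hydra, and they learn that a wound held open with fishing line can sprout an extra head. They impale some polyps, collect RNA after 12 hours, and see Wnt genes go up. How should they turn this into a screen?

Most of us would start adding extracts and call anything without an extra head a hit. But then every extract would look active, and so would the solvent. AEP has a baseline of essentially zero in this assay. Basel and 105 do form ectopic structures, and since all three raise Wnt expression, that encouraging RNA result shows only that the animals were wounded. Even intact Basel induces these genes without growing another head.

So your first step is to obtain Basel. Second, remove the head and foot, because existing organizers inhibit new ones. Third, immediately pass the line across the middle of the column and leave it for 12 hours. Fourth, withdraw it and let the animals recover in extract or matched solvent. Fifth, count ectopic tentacles on each animal four days after injury. You may see anything from one tentacle to a complete head.

Suppose you prefer to score the aboral end. Then thread the line lengthwise for 12 hours, and afterward cut off the oral half. Skip that cut and you should expect few or no ectopic heads, even in Basel. The oral wound probably recovers its inhibitory power first and shuts down the other end.

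Now add your controls. Transversely impaled Basel without head or foot should respond, and impaled intact animals should not. Immediate withdrawal tells you what wound duration contributes. Recovery in 5 µM iCRT14, which inhibits TCF-dependent transcription, should give fewer tentacles than 0.05% DMSO, showing you what a hit looks like.

Finally, run a pilot with both stocks before choosing sample sizes. The evidence on strains is narrow and concerns transverse wounds, and stronger inhibition in AEP is only a proposed explanation. If Basel responds and AEP does not, suspect the background before your hands. Those donated animals may still serve well for ordinary regeneration experiments.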